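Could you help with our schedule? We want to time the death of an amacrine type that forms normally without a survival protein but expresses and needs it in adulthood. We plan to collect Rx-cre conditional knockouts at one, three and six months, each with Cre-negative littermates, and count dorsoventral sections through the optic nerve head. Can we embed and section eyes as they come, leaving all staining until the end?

The usual concern would be ordinary age-related loss, but littermates at every age take care of that.

I'd look harder at committing every sample to one plane before knowing where your manipulation worked. When a method skips part of a population, the skipped members can pass for a biologically different class. In developing cortex, small tracer injections miss the earliest-born neurons, and classifying those by their lack of label can invert the apparent order in which cell types arise.

Your skipped cells would be those that never recombined. They would live on, flattening the curve into a plateau that you might report as a resistant subtype. By then, every eye would have been cut.

Rx-cre can remove a gene throughout nasal retina while leaving patches intact elsewhere, and dorsoventral sections run through the patchy territory. This hasn't been widely confirmed, so put a pilot first: stain oriented wholemounts for the target protein at your earliest age, and choose regions by deletion rather than by cell loss.

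At every collection, mark orientation before enucleation and record left or right. If the pilot agrees, cut nasotemporally, and plot nasal and temporal counts separately against controls at equal eccentricity. You can then batch the staining, including a target-protein co-stain to show whether the last survivors simply kept the gene.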